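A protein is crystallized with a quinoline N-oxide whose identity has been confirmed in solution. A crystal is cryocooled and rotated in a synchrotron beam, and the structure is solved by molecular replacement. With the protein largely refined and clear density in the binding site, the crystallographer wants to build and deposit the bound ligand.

A map averages over molecules and over exposure. Suppose a fraction m of bound ligand has its oxygen shifted to carbon, probably as the 2-quinolone, and a fraction d has lost it. Relative to the ring, oxygen occupancy is then 1 − m − d at nitrogen and m at carbon.

An intact N-oxide model assumes 1 and 0. Subtracting gives difference density roughly proportional to −(m + d) at the old site and +m at the new one. Thus the old site alone cannot separate loss from migration. The ring contributes almost equally in every case, so overall fit says little, and solution analysis does not measure m in the crystal.

It follows that you should calculate a difference map before adding ligand or site waters, orient the ring, and inspect both positions. Refine plausible isomers identically with their own restraints, using a mixture only when both sites show density. Deposit the observed species and name the supplied one. If unresolved, keep the supplied compound and note the uncertainty.

Observations are too few to predict m or prove that radiation drives it. Growth between early and late frames would support that cause.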